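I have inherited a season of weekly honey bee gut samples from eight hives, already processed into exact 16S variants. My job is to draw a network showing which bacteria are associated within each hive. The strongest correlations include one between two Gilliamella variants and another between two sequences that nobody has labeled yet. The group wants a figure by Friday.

What does a node stand for here? If two nodes are gene copies from one cell, I will invent both an organism and an edge. If I fuse real partners, I will erase one of each.

Testing the ratios for autocorrelation won't settle it. Neighbors in the same gut biofilm could show nothing but sampling scatter, and turnover among strains could give true copies a ratio with memory.

I need genomes. After confirming the correlations hive by hive, in raw and relative abundance, I'll classify the candidates with a bee gut reference and compute pairwise identity. Then I'll search every candidate against assemblies of the assigned taxa and their relatives. Tight partners with perfect hits at two loci of one assembly become one node, provided the read ratio is plausible and neither blooms alone. Partners that clearly belong to different taxa keep their edge, which could mean interaction or just shared space.

Should the Gilliamella sequences be nearly identical yet never share an assembly, I'll draw both versions. Collapsed rRNA operons make that absence weak evidence.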